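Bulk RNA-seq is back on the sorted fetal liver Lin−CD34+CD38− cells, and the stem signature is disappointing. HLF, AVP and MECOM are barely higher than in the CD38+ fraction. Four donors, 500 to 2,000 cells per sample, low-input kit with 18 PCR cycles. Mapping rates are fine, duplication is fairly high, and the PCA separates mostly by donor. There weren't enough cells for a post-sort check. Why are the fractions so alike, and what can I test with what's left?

Most likely your CD38− gate contains mostly progenitors, diluting the stem signal. Donor variation and low library complexity could flatten it further, while poor sort purity remains possible. I'd check in this order:

- Reanalyse with donor in the model (~ donor + fraction). Consistent within-donor enrichment of a stem gene set would mean the sort worked.
- Inspect genes detected and raw counts. Erratic HLF in the smallest samples suggests dropout, which deeper sequencing won't rescue.
- Review the sort files for a generous CD38 gate or weak staining, and compare CD38 transcripts.
- Check your lineage cocktail for CD33 or CD66c. Both are broadly expressed on fetal liver CD34+ cells, so either could exclude stem cells and is best omitted.
- Run qPCR for HLF, MECOM and CD38 on leftover cDNA, remembering that it shares any preamplification bias.

If you sort again, take the lowest 10% for CD38, add CD90+CD45RA−, and check purity on an abundant fraction.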